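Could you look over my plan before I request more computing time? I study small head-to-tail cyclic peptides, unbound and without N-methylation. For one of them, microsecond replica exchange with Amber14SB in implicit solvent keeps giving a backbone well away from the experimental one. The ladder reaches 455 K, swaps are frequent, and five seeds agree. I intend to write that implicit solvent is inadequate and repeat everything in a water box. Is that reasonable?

Runs that share a protocol also share its barriers. A small ring may have to flip neighboring ψ angles at once to change shape, so your five seeds could all be caught in one basin, however readily they swap temperatures.

Start with the data you have. Identify the backbone dihedrals that depart from experiment and trace them through each replica. You need to see repeated journeys out and back.

Spend your first allocation on a hotter ladder with the same force field and solvent, going high enough to produce those journeys. If your cluster dwindles at 300 K, sampling is implicated. Follow with two separate controls, one using simulated tempering and one borrowing Amber96's ψ parameters. Criticize the model only if the cluster keeps winning despite reversible crossings.

For your final structure, run both force fields with both samplers, cluster an equal mix of their 300 K frames, and take the centroid of the biggest group. Protocols tend to err differently but find the same native basin, which protects you from one unlucky choice.

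This mechanism has been examined very little, so for now write that trapping is likely but unconfirmed.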